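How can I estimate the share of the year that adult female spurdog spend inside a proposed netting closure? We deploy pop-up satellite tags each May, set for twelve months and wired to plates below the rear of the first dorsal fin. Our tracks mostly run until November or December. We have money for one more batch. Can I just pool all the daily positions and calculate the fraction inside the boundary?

A track accumulates only while the tag stays attached, and yours are held by thin muscle. Wires can slowly migrate out of that tissue, releasing the whole rig after some six or seven months. Your end dates fit that pattern. Pooling would thus describe summer and autumn, and no weighting can supply the missing winter and spring.

Your annual estimate depends on mounting the next batch differently. Position the plates further forward, so the front wire runs through the cartilage at the base of the first dorsal spine. Locate it first in a carcass of comparable size, because the needle must avoid the hard spine and the vertebral column. On the live fish, expect it to feel firmer than muscle. Run the rear wire parallel through the muscle under the fin.

This can hold for a year, though the evidence is modest and confined to pregnant females. Retrieve early tags if you can, since attached plates and harness suggest pull-through.

Then discard positions after detachment, calculate each shark's monthly fraction inside the boundary, and average across sharks and then across all twelve months.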